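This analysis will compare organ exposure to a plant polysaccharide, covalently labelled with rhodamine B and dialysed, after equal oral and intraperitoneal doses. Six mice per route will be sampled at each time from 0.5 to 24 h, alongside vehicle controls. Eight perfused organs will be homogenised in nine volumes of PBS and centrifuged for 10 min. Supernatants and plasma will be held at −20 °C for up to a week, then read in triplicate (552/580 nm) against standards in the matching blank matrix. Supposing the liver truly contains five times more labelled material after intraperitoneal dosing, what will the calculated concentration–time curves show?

Let's walk a piece of liver to the plate reader and ask what could treat the two routes differently, since a loss shared by both cancels in the ratio. Perfusion removes blood and some loosely held material in both groups. PBS dilutes the tissue tenfold and holds the pH near neutral, where rhodamine B fluoresces well. Haem absorbs some light at these wavelengths, but our matching liver standards experience that too.

Next come the tubes and the spin. PBS has no detergent, so some label will stay in membranes or vesicles and leave with the pellet, and a little may stick to plastic. Standards spiked into finished supernatant would miss that loss. However, to turn fivefold into twofold, we would need recovery to be two and a half times better after oral dosing. With the same tissue and handling, a roughly proportional loss is much likelier.

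Then we have the bench and the freezer. Could fluorescence drift while samples wait? Rhodamine B is a robust dye, and a week at −20 °C in the dark should change it little. Residual enzymes might cut some dye from its carrier, but the released dye still fluoresces in the same well. Its brightness does fall with warming, so we let samples and standards reach the same temperature. Again, we would need a large, route-specific change, and nothing here suggests one.

So we should see the intraperitoneal liver curve about five times above the oral curve wherever that true difference holds, and about five times the area if it holds throughout. Absolute concentrations may run somewhat low from incomplete extraction, and late oral points will be least precise as they approach the vehicle background. We should express the results as labelled-material equivalents, because fluorescence alone does not establish that the chains are intact.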